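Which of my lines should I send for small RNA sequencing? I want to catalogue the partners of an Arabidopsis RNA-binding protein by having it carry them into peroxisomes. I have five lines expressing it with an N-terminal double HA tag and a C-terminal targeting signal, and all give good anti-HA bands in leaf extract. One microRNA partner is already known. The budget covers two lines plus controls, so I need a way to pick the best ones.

Most people would purify peroxisomes, blot for HA and keep the lines with the brightest bands. That could eliminate lines that work well. An HA-tagged protein can be plentiful in total extract and deliver RNA efficiently while being barely visible in peroxisomes, because its level there also depends on survival and retention. An antibody against the protein itself may do no better. Choose your lines by delivery of the known microRNA.

1. Grow the candidates beside a line expressing the identically tagged protein without the signal. Make sure the signal in the candidates is at the extreme C-terminus. If you have an antibody against the protein, add an untagged version. For any new constructs, a minimal tag is a sensible precaution.
2. Purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample. Recover both RNA and protein.
3. Blot separately for hydroxypyruvate reductase and the fusion. Load more peroxisomal protein for the fusion, choose that amount with a loading series, and report both loads.
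4. Assay the known microRNA across biological replicates. A line passes if the RNA appears in its peroxisomes but not in the control's, provided both contain it in total extract and give comparable marker recovery.
5. Sequence two lines that pass reproducibly, however weak their HA bands, along with the control. If a line shows neither cargo nor fusion, import is unproven, and the C-terminus may be buried.
6. Compare the catalogue with an immunoprecipitate of the tagged, untargeted protein. Peroxisomes may hold extra partners, probably because RNA accumulates and stays enclosed after release. Check by immunoblot or mass spectrometry that other RNA-binding proteins did not bring those in.

The evidence for this behaviour is thin and its mechanism is unknown, so let step 4 decide for your fusion. Do not interpret cargo levels as affinities or as the fraction of protein imported.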